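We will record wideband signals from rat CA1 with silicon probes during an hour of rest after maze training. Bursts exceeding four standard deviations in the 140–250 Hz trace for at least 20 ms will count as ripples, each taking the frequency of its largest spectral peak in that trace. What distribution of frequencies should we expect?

The window that selects these events also limits the values they can be given. Because a short oscillation spreads its energy widely, a strong one centered outside a filter can still cross threshold, and it then appears to peak inside the band.

CA1 produces fast gamma bursts just below your lower edge. I would therefore expect almost nothing under 140 Hz whatever the rats produce, possibly with a heap near that boundary. I suspect that some of the heap would be gamma, inflating the ripple rate, although the share in this preparation has to be measured.

Detection in a band does not establish that an event's frequency lies there. Please use the filtered envelope only for timing, and read the unfiltered spectrum at its maximum, searching from about 70 Hz to beyond 250 Hz. Require a distinct peak above a trough, lower the floor if estimates crowd against it, and report events below 140 Hz separately.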